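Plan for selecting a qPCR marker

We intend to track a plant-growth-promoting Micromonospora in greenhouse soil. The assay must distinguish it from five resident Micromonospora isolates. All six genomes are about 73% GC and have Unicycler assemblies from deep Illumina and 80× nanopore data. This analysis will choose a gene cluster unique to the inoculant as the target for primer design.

A target may look unique merely because the residents' assemblies omitted it. Unicycler carries Illumina graph gaps into its output, and at this GC whole clusters can disappear despite deep sequencing. Reports are few and vary by laboratory, so we will check all six genomes before ordering primers.

Each isolate's nanopore reads will be assembled independently in Canu, subsampled to verify stable size and contiguity, and polished with Illumina reads in Pilon. Each result will be aligned to its hybrid. After discounting contaminants and duplicated ends, we will compute (long-read length − hybrid length) / hybrid length and inspect recovered regions for low Illumina depth.

Both versions will be annotated and searched for every candidate by nucleotide alignment, including partial matches at contig ends. Each resident's raw long reads will then be mapped to the inoculant genome.

A candidate will advance only if every resident lacks it in both assemblies and shows no target-specific coverage, preferably with reads joining its flanks. Primers will finally be tested against DNA from all five residents.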